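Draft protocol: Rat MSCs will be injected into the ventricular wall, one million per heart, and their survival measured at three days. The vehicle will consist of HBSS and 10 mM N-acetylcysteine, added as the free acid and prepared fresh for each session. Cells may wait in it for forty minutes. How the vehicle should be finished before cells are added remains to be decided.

Comments: Oxidation of the additive in storage is no concern, as it is made fresh.

An acidic vehicle for cardiac MSCs recalls PuraMatrix, where adding base backfires. That peptide clumps and more cells die, and after sonication it washes off the heart, probably because it assembled too soon. It is therefore used acidic. But that problem requires something that assembles. This vehicle contains only small dissolved molecules, which stay dissolved at neutral pH, so the ordinary adjustment is right.

1. Dissolve the N-acetylcysteine in HBSS.
2. Bring it to pH 7.2–7.4 with NaOH.
3. Filter at 0.22 µm.
4. Resuspend the cells and inject.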